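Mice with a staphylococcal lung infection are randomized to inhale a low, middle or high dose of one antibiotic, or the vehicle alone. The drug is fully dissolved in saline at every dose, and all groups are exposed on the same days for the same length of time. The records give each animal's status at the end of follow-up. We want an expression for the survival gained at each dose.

Write survival at dose d as S(d) = B + V + D(d) + I(d), where B is untreated survival, V is the vehicle's effect, D is the drug's benefit in aqueous solution, and I is any change in that benefit caused by a cosolvent. The sham measures B + V, so subtraction leaves D(d) + I(d). With DMSO in the aerosol, separating these terms would require testing the drug in both vehicles. This vehicle is saline alone, so I(d) is zero. The ordinary estimate, D(d) = S(d) − S(sham), therefore holds at every dose.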